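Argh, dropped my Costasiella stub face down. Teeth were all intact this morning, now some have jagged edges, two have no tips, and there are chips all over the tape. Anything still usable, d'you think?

Probably, yes. Any teeth that escaped are fine to use, and those missing tips may still give you base measurements. Treat the new jagged edges as fractures, though, and leave those teeth out of edge scoring and the tipless pair out of length measurements. Any pictures from this morning remain your best record.

Under a dissecting scope, photograph the stub as it is and check whether whole teeth have just shifted on the tape. Look where it landed, too. Then hold it sideways over a clean dish and tap its edge, so loose chips don't end up in the SEM. Don't brush it or use canned air, and leave firmly stuck fragments alone. If it was coated, add about 5 nm more, since freshly exposed surfaces will charge.

Map it at low magnification, around 5 kV, then inspect each candidate at two tilts. Real denticles repeat regularly along the edge and usually on neighbouring teeth, whereas breaks are irregular, with angular faces. Try the sheltered teeth along the ribbon first. Three to five undamaged, fully formed ones should do for describing shape and size. If they look smooth, check the other survivors in both limbs and say how many you scored, since one radula can mix smooth and denticulate teeth in Elysia, though that may not hold for Costasiella.

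If none survive, prepare another animal from the same collection, or check the ascus if it's still there, bearing in mind that those teeth are older and often smaller. Note the drop in the stub's record so nobody later scores the damage as serration.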